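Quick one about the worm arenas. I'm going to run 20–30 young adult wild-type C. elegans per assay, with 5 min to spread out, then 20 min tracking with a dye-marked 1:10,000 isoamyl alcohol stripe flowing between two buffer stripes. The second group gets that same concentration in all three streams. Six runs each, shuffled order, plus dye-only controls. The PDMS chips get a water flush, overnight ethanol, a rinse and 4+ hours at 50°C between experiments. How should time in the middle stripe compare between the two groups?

Let's draw both arenas. In the first, a worm leaving the middle stripe experiences a fall in isoamyl alcohol, which triggers turning and tends to bring it back. In the second, it smells the same concentration everywhere, so nothing chemical marks that boundary.

What else could differ between them? We might worry that PDMS absorbs odorant or ethanol and releases it in the next run, especially since an old stripe would sit in the same place. To matter, that release would have to rival a continuously supplied stripe of roughly 0.9 mM. Both alcohols are small and volatile, so overnight extraction, rinsing and hours at 50°C should leave little, and flow sweeps away what emerges. Shuffling prevents any residue from consistently favouring one group.

We also have the dye and the arena geometry. Wall following should affect both groups similarly, and a dye preference would only cancel if both have the same marking. Our dye-only runs measure these biases, which should be small beside attraction to this odour. Uniformly exposed worms may adapt or change speed, but that gives them no reason to choose the middle.

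We should therefore see clearly more time in the middle stripe when it alone contains odour, probably well over half the tracked time. With odour in all three streams, occupancy should be near the dye-only baseline and the stripe's share of the arena, roughly a third for equal widths, or somewhat less if worms follow the walls.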